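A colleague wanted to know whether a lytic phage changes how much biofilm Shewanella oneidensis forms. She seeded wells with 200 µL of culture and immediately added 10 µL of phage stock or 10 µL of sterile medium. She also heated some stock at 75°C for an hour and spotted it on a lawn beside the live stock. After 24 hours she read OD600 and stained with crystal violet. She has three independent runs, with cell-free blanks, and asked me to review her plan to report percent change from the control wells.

A hasty review would spot the heated stock and wrongly reject her baseline. That objection applies when heat-inactivated stock goes into the reference wells. It can increase biofilm by itself, so dividing by those wells can hide stimulation and exaggerate removal. Her heated stock went only onto a lawn. Her control wells received an equal volume of plain medium, so her usual calculation is right.

She should go ahead as follows.

1. Subtract the mean cell-free blank from the crystal violet readings on each plate.
2. Within each run, average the live-phage wells to get P and the medium wells to get U.
3. Calculate 100 × (P − U) / U. A positive value means more attached biomass, and a negative value means less.
4. Report the three values with their mean and spread, treating each run as one replicate.
5. Present the OD600 readings alongside them. A phage can reduce planktonic cells while increasing attachment, so stronger staining would not show that infection had failed. If the result is surprising, microscopy for dead cells and extracellular DNA may help explain it.

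Her conclusion should state that the phage was added at inoculation, because later addition can give a different answer. It should also refer to the whole preparation, since separating phage particles from debris would require purified phage or phage-free lysate.

If she ever wants to use heated stock in the wells, she should analyze it as a separate treatment. Laboratories have had mixed results on whether it raises biofilm, so she would need to check whether its blank-corrected mean divided by U is close to one in her own system. The present analysis needs no correction and no extra wells, and I would approve it as planned.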